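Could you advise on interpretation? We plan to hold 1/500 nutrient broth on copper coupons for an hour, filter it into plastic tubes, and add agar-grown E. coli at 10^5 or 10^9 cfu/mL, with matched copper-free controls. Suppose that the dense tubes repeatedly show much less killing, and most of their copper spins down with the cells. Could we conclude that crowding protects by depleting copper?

You are treating the agent as a limited stock divided among its targets. That reasoning can fail when a source stays present to make up the losses.

For cells lying on copper metal, the fraction killed can be much the same at both of your densities, probably because ions are resupplied and contact itself kills. Reports conflict, so anyone using that arrangement should check it with a density series.

Both proposed routes need metal during the exposure, however, and your liquid leaves the coupon before any cells arrive. Whatever they bind is gone from solution and cannot be replaced.

So yes, the ordinary reading would be sound. Weaker killing, together with copper moving into the pellet, would support protection by depletion. Report it as a result for copper leachate, giving the starting concentration and both densities.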